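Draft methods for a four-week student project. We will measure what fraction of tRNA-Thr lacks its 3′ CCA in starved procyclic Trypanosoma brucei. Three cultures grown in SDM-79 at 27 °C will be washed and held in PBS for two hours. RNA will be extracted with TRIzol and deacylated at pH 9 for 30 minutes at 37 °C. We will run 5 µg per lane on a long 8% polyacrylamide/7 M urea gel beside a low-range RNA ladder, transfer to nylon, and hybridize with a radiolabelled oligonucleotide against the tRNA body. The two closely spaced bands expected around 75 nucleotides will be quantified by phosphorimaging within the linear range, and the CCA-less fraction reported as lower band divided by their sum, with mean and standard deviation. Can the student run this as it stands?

The probe will show me any RNA containing the tRNA body, and the gel will sort those molecules by mobility. Neither identifies the 3′ end, so I need to ask what else could make a doublet near 75 nucleotides.

Charged and uncharged tRNA could, but the pH 9 treatment and an ordinary alkaline gel should remove most of the amino acid, and any charged remainder would run with or above the intact band. That treatment is too mild to cause much backbone cleavage. A long denaturing gel should resolve three nucleotides, tRNA halves would run far below, and both forms should transfer and hybridize similarly. Quantification within the linear range is sound.

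What I cannot dismiss is the identity of the lower band. A body probe may recognize more than one threonine isoacceptor, and differences in length, modification or residual structure could separate molecules that all carry CCA. Loss of only A or CA could also give a lower band. The ladder cannot settle this, because a modified tRNA need not migrate within a nucleotide or two of an unrelated marker. With only starved samples, a doublet that is always present would look just like starvation-induced trimming, and three cultures would reproduce it nicely. I have no evidence that this is the case, but the draft would report the same fraction either way.

Unstarved cells would show whether the band depends on starvation, although they would not show which nucleotides are missing. That takes a direct look at the end, which is feasible once within four weeks.

I am confident the method is suitable, but I would not run it as it stands. The student should run an unstarved portion of each culture alongside, harvested without the PBS wash, and confirm the ends of the two excised bands once by 3′ adapter ligation, RT-PCR and sequencing before calling the ratio the CCA-less fraction.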